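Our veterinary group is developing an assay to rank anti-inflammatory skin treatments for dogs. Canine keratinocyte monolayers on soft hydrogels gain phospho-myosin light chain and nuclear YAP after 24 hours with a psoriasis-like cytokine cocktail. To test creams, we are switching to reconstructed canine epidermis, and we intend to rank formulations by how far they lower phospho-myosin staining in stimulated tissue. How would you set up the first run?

Establish what inflammation does to your tissue before ranking anything. In human stratified epidermis, these cytokines can lower phospho-myosin despite raising it in soft-gel monolayers, so your score could reward creams that deepen the abnormality. That evidence is limited, and dogs may differ.

Compare stimulated and unstimulated canine tissues from independent batches at 24 hours, confirming IL-8 induction. Stain phospho-Ser19 and phospho-Thr18/Ser19 light chain, subtract background and calculate stimulated/unstimulated ratios. Then define rescue as a return toward unstimulated intensity and border pattern. Assess YAP and junction damage separately, since both can accompany falling phosphorylation.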